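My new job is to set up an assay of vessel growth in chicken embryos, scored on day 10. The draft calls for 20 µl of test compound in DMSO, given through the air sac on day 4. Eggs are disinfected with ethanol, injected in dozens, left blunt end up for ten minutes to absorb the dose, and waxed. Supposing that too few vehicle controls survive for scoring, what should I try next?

I'd be tempted to change the solvent, but first there's that pause, which treated specimens and controls both go through. A step meant to help a dose soak in can also hold delicate tissue where the liquid is strongest. Since the carrier alone could do the damage, controls would have no protection.

Here the delicate tissue is an embryo floating on top of the yolk, beneath the air sac. Contact with concentrated DMSO there probably explains the reports of higher mortality after only minutes upright. It's laboratory experience, with no firm effect size, but my eggs would stand for ten minutes plus their time in the queue. I could end up abandoning a workable vehicle because of the way I parked the eggs.

So the first change is to remove both the soak and the batching. I'll inject one egg, wax it and put it on its side within seconds, before reaching for another, and incubation will stay horizontal. I'll pilot this with vehicle-injected and uninjected eggs, candling over the following days. Vehicle losses should be around a tenth or less. If they're much higher, I'll recheck each egg's time upright and look for pierced membranes, and only then try a smaller volume.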